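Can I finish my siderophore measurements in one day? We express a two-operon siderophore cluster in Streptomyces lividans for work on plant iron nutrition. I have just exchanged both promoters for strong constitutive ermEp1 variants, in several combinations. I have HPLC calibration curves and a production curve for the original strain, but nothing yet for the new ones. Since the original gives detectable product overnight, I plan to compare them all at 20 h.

Book most of a week instead. A sample at 20 h could be blank even for your best strain. Replacing native promoters with ermEp1 variants can push first production from around 12 h to around 24 h, after which accumulation may last for days. The evidence comes from a different cluster and is limited, so treat those times as a planning guide.

Run the original and new strains in triplicate. Measure dry biomass and each siderophore species at 12 h intervals through at least 96 h, adding samples at, say, 16, 20 and 28 h. Bracket onset between the last blank sample and the first positive one. Keep going until the curves flatten, then compare each strain's maximum.

To understand the differences, follow reporter fusions of the old and new promoters in the same host and medium at those times. Subtract the promoterless signal, divide by dry biomass and confirm with cluster RNA. Assess timing, strength and the balance of the two operons individually, because the strongest pair need not make the most product.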